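**Before you book an activation assay**

A fly physiologist might assume that the longer lipid export from the gut is blocked, the more fat will collect. With dynamin inhibition in larvae, droplets abound at six hours but dwindle by a day, possibly because uptake falters too. Extra incubation can thus remove the very contrast it was meant to enlarge.

Consider a typical request to our facility.

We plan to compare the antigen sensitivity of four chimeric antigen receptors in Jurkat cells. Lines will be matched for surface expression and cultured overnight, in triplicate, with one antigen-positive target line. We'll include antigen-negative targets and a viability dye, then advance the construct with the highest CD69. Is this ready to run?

Target contact is the trigger here, like the export block, and the overnight culture is the day-long wait. The fly signal falls, whereas CD69 can lose its usefulness while staying high, as slower lines join faster ones at a plateau. The constructs might then appear tied, leaving noise to pick your winner.

We would change the timing first. With ordinary T cell receptors in Jurkat cells, an overnight reading can mask about a tenfold sensitivity gap that is apparent at four hours. For chimeric receptors this is a suspicion, so pilot 2, 4, 6 and 20 hours and look for early separation that later narrows. Provisionally book a four-hour harvest, controls included, and adjust it so that your best line is above background but still rising.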